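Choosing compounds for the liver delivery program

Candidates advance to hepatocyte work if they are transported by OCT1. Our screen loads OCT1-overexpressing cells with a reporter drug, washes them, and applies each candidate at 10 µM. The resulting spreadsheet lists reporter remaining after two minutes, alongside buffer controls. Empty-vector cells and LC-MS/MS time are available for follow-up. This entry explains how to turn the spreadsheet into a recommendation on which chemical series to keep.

1. Measure direct uptake before dropping any candidate that failed to accelerate release. Compare OCT1 and empty-vector cells, starting with candidates that increased retention. A real substrate can inhibit efflux and leave roughly twice as much reporter within two minutes, even far below its uptake Km. Keeping only release stimulators could discard a useful series.

2. Estimate internal exposure where kinetics are available. Multiply Vmax × S/(Km + S) by time and divide by cell water. An influx of 240 pmol/min/mg into an assumed 6 µL/mg gives up to 40 µM in one minute. Low occupancy outside therefore cannot exclude blockade inside.

3. Test each pair in uptake, starting with 2 µM reporter and 20 µM candidate. Swap their roles, because interactions can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. A result of zero does not establish normal efflux.

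4. Preserve values outside 0 to 100%. Reproducibly negative values mean enhanced accumulation and provisionally predict greater retention, while values above 100% may reflect stimulated efflux. Confirm enhancement with both compounds across roughly 0.3 to 50 µM.

5. Obtain a release curve, since uptake cannot settle the question. Preload for 60 minutes, wash twice, and add buffer with or without candidate. Report treated-to-buffer retention at 2, 5 and 10 minutes.

6. Include time-zero and sub-minute wells to catch early separation. Single-exponential loss gives ln(ratio) = (k_buffer − k_treated) × t, so a jump followed by a plateau requires another model.

7. Repeat release in empty-vector cells and measure intracellular candidate to check OCT1 dependence and exposure.

8. Recommend series on confirmed transport. The twofold figure has narrow support and should not be used as a cutoff. Other pairs may stimulate release or not interact, low expression or dominant diffusion should weaken effects, and the inhibitory site remains unproven.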